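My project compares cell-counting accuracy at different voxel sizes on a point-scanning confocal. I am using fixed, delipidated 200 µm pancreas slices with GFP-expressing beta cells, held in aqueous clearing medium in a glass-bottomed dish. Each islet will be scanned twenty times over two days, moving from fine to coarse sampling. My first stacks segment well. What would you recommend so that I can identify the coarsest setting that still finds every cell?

Protect the GFP by making your clearing medium 1% (w/w) in EDTP (Quadrol, which is not EDTA). Every pass bleaches the islet, and fluorescence also ebbs between passes, so you could blame coarse voxels for cells that have merely dimmed. Reducing laser power addresses only the first loss.

Stir 1 g into 99 g of medium and verify the refractive index. Allow 30–60 minutes in the dark at 25 °C for brightening, and begin only once the slices are transparent and the signal is steady. Keep the same concentration in the dish and in any supporting agarose.

Expect a moderately brighter image and only partial protection. In uncleared tissue, GFP lasts roughly a third longer under illumination, but the gain in cleared pancreas is uncertain. Find out by giving neighboring slices all twenty passes with and without EDTP, plus a control adjusted to the same pH. Compare their ratios of last to first intensity after background subtraction. In the real series, keep the light dose small and end by repeating your finest setting.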